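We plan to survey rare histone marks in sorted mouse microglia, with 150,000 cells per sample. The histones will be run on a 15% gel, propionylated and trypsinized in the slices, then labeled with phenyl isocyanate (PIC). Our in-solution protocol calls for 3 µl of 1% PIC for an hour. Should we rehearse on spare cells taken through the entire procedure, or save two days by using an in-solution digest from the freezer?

Best answer: Your labeling recipe belongs to one kind of preparation, and you intend to use it on another. A dose that suffices for clean material can fall short when earlier handling brings other substances into the reaction. A rehearsal on clean material cannot reveal that.

Here the extra handling is the gel. Something carried out of it may consume PIC, although that explanation is untested. Your freezer digest could label beautifully while each microglial peptide ended up divided between labeled and unlabeled forms. The labeled peaks would shrink, and the rare marks could vanish.

So use the spare cells, and change the recipe too, because 1% PIC for an hour under-labels gel-extracted histone peptides. Don't assume that extra time alone will rescue it. Extract with 50% and then 100% acetonitrile, without formic acid. Concentrate below 3 µl, bring to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate. In a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile, then incubate for 90 minutes at 37 °C. These conditions come from one laboratory, so search the rehearsal data with PIC as a variable modification and see how much unlabeled signal remains before committing the microglia.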